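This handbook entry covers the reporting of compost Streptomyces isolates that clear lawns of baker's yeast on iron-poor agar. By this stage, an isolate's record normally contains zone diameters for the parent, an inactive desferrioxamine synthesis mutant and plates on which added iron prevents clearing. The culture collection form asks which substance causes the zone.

Enter "unidentified" until the compound itself has been tested.

1. Assay pure desferrioxamine on the same lawn and agar, at doses spanning what the isolate makes, with iron-loaded and solvent controls. Mutation and iron disable the same pathway, so both could also remove another inhibitor.
2. Measure production and activity in several low-iron media, comparing extracts on one agar. Plentiful desferrioxamine without clearing argues that it is insufficient.
3. Name it only if realistic doses reproduce the zone and activity follows it through purification, because faint inhibition cannot explain strong clearing.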